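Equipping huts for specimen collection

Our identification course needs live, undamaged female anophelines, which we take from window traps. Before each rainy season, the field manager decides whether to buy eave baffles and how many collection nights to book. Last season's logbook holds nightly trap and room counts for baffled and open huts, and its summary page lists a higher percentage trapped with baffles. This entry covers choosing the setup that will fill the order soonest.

A trap's share rises when the room count falls, even if the trap gains nothing.

1. Compare trap, room and total counts per hut-night, because baffles may keep mosquitoes out.
2. Base the purchase on the baffled-to-open ratio of trap counts and its confidence interval, adjusted for hut, sleeper and date, since only extra captures shorten collection.
3. Divide specimens needed by mean trap catch to get the hut-nights to book.
4. Check yields under both setups early in the season, because evidence is limited and labs disagree.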